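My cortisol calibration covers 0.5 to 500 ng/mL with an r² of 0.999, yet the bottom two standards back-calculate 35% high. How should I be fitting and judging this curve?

Refit it with 1/x² weighting. Your pattern is typical of an unweighted fit over a thousandfold range, where the top standards control the line and a tiny intercept error becomes a large percentage error at the bottom. The r² is dominated by those same standards, so it tells you little.

Fit the analyte to internal standard area ratio without forcing the line through zero, and plot percentage error against concentration. Compare 1/x and 1/x² over at least three runs, keeping the simplest model that performs consistently. Standards should back-calculate within 15%, or 20% at the LLOQ, with at least 75% of them and six levels passing. Confirm with independently prepared QCs, including one near 1.5 ng/mL.

If weighting doesn't fix it, inspect the response per unit concentration. A rise at the bottom suggests background cortisol, so check a matrix blank, a blank with internal standard, and a blank after the top standard. These separate endogenous cortisol, unlabeled impurity and carryover. Even stripped serum can retain some, and blank response should be below 20% of the LLOQ response. If the blanks are clean, remake the low standards.

A fall at the top suggests saturation. In that case, inject less or shorten the range and dilute high samples before resorting to a weighted quadratic.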